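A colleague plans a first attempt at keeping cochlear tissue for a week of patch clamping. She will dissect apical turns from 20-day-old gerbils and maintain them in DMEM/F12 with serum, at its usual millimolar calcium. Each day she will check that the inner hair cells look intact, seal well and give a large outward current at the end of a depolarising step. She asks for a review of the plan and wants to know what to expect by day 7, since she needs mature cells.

She should expect recordable cells that are no longer mature. In this preparation, inner hair cells last at least eight days but lose their fast BK current by about day 5. A large, slow outward current remains, so all her checks can pass despite the loss. On thinner evidence, the immature inward rectifier I_K1 can also return.

Millimolar calcium suppresses the resting transducer current, which helps maintain BK current, at least partly by depolarising the cell. The stress of explantation may contribute too. I would revise her plan as follows.

1. Keep the explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and 10 µg/ml ampicillin.
2. Buffer this medium to about 40 µM calcium with 2.2 mM HEDTA. This is the main change, because it retains BK current longer. It is not known to retain it permanently or to prevent I_K1.
3. Include acutely dissected tissue to show the mature starting point, and equally old cultures in ordinary medium to show what culture alone does.
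4. Measure BK current near −25 mV, 1.0 ms into the step, before the slow current has developed. Look for I_K1 with hyperpolarising steps from −64 mV.
5. Watch attachment and any synaptic readout, since low calcium may disturb both. If it does, use 40 mM potassium with 1.3 mM calcium, which delays the loss less effectively.
6. If she wants to test dependence on transduction, add 50 µM d-tubocurarine to some low-calcium dishes. It removes the BK benefit, although it also blocks nicotinic receptors and SK channels.

She should culture in low calcium and judge day 7 cells against acute ones. If they fall short of the maturity she needs, she should shorten the culture or use acute tissue.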